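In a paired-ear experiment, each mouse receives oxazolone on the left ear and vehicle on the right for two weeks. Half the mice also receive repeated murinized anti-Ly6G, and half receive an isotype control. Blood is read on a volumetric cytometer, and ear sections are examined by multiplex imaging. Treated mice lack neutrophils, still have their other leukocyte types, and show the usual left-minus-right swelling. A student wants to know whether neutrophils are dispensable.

**Does finding the other cell types validate the depletion?**

No. This antibody can eliminate neutrophils while raising blood and skin monocytes, which might sustain swelling. Pairing cannot cancel extra recruitment into the inflamed ear.

**What should the student measure?**

Compare monocytes per microliter and per fixed section area with isotype controls, using confidence intervals. Percentages climb automatically when neutrophils vanish, and evidence is too sparse to predict the true increase.

**What follows if monocytes increased?**

Repeat before interpreting, perhaps with the weaker rat 1A8, verifying both unchanged monocytes and substantial tissue neutrophil loss.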